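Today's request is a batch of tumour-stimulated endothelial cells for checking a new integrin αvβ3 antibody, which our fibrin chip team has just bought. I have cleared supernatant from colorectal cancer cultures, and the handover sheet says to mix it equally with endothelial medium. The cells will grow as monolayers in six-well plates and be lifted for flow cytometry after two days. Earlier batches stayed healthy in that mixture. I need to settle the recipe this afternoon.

Is half too much? It would worry me if these cells had to build vessels in gel and carry flow a week later, because strong conditioning distorts such networks. There I would use about one-third and judge by perfusion. Mine grow flat on plastic and end up in a cytometer, so they have no lumens to lose. I only need living cells with a clear signal. I will make the equal mixture as written, run a matched cell-free medium control, and compare antibody staining after gating out dead cells.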